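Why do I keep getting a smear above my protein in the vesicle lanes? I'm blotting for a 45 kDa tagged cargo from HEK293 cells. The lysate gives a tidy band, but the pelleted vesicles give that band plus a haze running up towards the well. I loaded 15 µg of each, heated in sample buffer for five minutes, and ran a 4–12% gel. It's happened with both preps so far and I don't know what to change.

My best bet is that the cargo aggregates during heating, especially if it's a membrane protein, because vesicle pellets are rich in lipid. Split one prep and compare 95°C for five minutes, 70°C for ten and 37°C for thirty, using 2% SDS and fresh 100 mM DTT. Load 5 µg, since overloading or serum carryover also smears, and wash the pellet in PBS first.

If the haze persists, it may be real modification, as vesicles can enrich ubiquitinated or heavily glycosylated cargo. Collapse with USP2 indicates ubiquitin, while PNGase F tests for N-glycans if your protein enters the secretory pathway. If neither works, try 8 M urea without heating for stubborn aggregates.

Run vesicles from untransfected cells alongside, because haze there means antibody background.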